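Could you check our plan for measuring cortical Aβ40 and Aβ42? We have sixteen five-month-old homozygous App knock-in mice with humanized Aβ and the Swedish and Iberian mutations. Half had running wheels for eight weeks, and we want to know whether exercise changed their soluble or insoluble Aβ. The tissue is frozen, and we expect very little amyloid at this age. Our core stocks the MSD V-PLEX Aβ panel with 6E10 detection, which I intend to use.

Run a dilution series of pooled cortex extract on the 6E10 kit before committing the individual samples. With so little amyloid, your main risk is diluting the peptides below the quantifiable range.

The detector would need more thought if a mutation lay within an antibody's binding site. The Arctic substitution at Aβ residue 22, for example, falls in the 4G8 epitope. That calls for comparing kits on real extracts and questioning absolute concentrations, since position alone cannot tell you which kit detects more. Your Swedish mutation lies just before the start of Aβ, and the Iberian mutation lies beyond the end of Aβ42. These mice therefore make ordinary human Aβ40 and Aβ42, matching the supplied calibrators. Go ahead with the stocked kit.

1. Homogenize each cortex in Tris-buffered saline with protease inhibitors, using a fixed volume per milligram. Spin at 100,000 g for one hour and save the soluble supernatant.
2. Extract the pellet in 5 M guanidine for three hours, then clarify it.
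3. Make the pilot pools from both groups. Titrate the soluble pool from undiluted and the guanidine pool from 1:20.
4. Give the standards the same guanidine concentration as the samples, which is 250 mM at 1:20.
5. For each peptide, choose a dilution that is within range, dilutes linearly and gives acceptable spike recovery.
6. Assay every mouse in duplicate, with runners and controls on the same plate. Flag readings below the quantification limit instead of entering them as zero.
7. Correct for dilution and tissue weight, and compare Aβ40, Aβ42 and Aβ42/Aβ40 between groups, counting each mouse once.

Expect a high ratio in both groups, because the Iberian mutation shifts cleavage toward Aβ42. You can read the concentrations from the standard curve as usual, without a second kit or custom peptides.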